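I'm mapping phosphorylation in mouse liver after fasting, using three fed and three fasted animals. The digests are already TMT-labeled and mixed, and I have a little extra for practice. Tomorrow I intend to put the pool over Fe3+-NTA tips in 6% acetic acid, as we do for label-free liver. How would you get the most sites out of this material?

Phosphopeptides carrying TMT can flow past Fe3+-NTA and TiO2 in buffers that retain their untagged counterparts, including your 6% acetic acid on Fe3+-NTA. Equilibrate and load your tips with aqueous 0.5% acetic acid, around pH 3. Support for this comes from human cell digests, so first divide your spare material between both concentrations. Dry and desalt what runs through, including washes, and recapture it at 0.5%. Each peptide's first-eluate area over its summed area in both eluates gives a generous recovery estimate. Don't rely on reporter ratios, because fed and fasted channels disappear together.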